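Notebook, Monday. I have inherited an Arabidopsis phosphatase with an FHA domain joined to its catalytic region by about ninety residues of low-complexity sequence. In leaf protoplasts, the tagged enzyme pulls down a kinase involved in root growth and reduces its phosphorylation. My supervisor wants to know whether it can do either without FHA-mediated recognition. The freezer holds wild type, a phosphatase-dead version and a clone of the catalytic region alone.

The catalytic clone is tempting, but it lacks two things at once. If it failed, I couldn't tell whether it missed the FHA domain or those ninety residues. Altering conserved FHA positions has its own weakness, since I might create a badly folded domain that gets in the enzyme's way.

So I need a new clone lacking the FHA fold and nothing else. I'll take the endpoints from a structure prediction and preserve the entire connector.

Protoplasts will get the kinase plus this clone, wild type, the dead enzyme or empty plasmid. The last two will show what the plant's own phosphatases contribute. I want an expression blot, a pull-down and a separate phosphorylation readout.

Normal behaviour at similar abundance would mean the domain is dispensable for this kinase in protoplasts, though roots at native levels could differ. Failure would tell me less. I'd shift the junction and test a generic phosphatase substrate before writing "required".

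Later I can try the FHA domain alone, remembering that it could bind perfectly well without being needed.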